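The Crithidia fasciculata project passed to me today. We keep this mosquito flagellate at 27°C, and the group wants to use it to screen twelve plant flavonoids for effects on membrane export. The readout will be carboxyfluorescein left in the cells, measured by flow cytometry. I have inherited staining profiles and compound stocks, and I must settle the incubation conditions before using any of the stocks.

I will pilot known inhibitors at both 37°C and 27°C before screening anything. A temperature chosen for growth could make active compounds look inert. In the related Trypanosoma cruzi, warming epimastigotes makes inhibition severalfold more apparent, probably by speeding dye loss from controls. I cannot assume that for Crithidia, which may suffer in the heat, so each warm treatment gets a viability stain.

My titrations will centre on 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571. I will stain a million cells with 5 µM carboxyfluorescein diacetate for half an hour, ice a sample, spin, and allow half an hour in prewarmed, dye-free RPMI. Drug and temperature stay constant across both stages, and the cells finish in cold PBS.

My score is the percentage brighter than the same-temperature vehicle's 95th percentile, less the vehicle's percentage. The iced samples will reveal unequal loading. If 37°C improves separation without harm, I will screen there, keeping 27°C alongside because some treatments gain nothing from warming.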